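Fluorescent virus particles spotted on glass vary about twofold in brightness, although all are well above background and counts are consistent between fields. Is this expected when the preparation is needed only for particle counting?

Yes, a twofold spread in brightness is normal, and the preparation sounds fine for counting. Each spot counts once regardless of its intensity, so what matters is that the dimmest particles are clearly detectable and the counts are reproducible. You have both.

Particles carry different numbers of fluorophores, and small differences in focus and illumination add to the variation. An occasional brighter spot may be two particles too close to resolve, but a twofold range alone is no reason to suspect aggregation or to purify again.

For the count itself, I would do the following:

- Keep exposure, illumination and detection settings the same for all samples, and focus on a neighboring area so that you don't bleach the field you're counting.
- Use a spot finder, such as Find Maxima in Fiji, with the threshold comfortably below the dimmest real particles. Check the overlay by eye on a couple of images.
- Count around ten fields, chosen without looking at the particles first, to reach at least 1,000 spots. That brings the random counting error to about 3%, although variation between replicate spots will usually be larger.
- Keep the particles well separated, diluting if many are touching, and avoid the edge of the droplet, where they can accumulate.
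- Run a buffer-only spot through the same analysis, so that you can subtract any fluorescent specks.

For comparing preparations, counts per field are enough, provided the volume, adsorption time and glass treatment are the same. If you need particles per mL, bear in mind that not every particle sticks. Mixing in fluorescent beads of known concentration gives a useful estimate, as long as beads and virus are captured with similar efficiency. Report the result as fluorescent particles, since it includes noninfectious ones and misses any that are unlabeled.

You can go ahead with the preparation as it is.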